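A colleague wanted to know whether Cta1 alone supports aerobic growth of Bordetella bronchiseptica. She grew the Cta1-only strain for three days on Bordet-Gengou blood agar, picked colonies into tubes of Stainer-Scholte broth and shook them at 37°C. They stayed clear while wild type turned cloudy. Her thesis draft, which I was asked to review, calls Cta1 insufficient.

Direct inoculation saves a passage, but it misleads with this strain, which fails in broth when it comes straight from Bordet-Gengou. After growth on Stainer-Scholte agar, it roughly keeps pace with wild type. She should restreak both strains once on that agar, supplemented like her broth, and start new tubes from single colonies before judging Cta1 or seeking a suppressor. Because the effect is unexplained and has only been described qualitatively, she should also compare equally dense inocula from both agars. Growth from Stainer-Scholte plates alone would implicate the previous medium.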